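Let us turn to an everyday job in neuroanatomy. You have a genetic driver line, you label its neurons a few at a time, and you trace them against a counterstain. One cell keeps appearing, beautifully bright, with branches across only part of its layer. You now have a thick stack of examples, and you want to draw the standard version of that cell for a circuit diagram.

Before you draw, ask how many lines you have. Just one. If that driver stunts neurons, every animal repeats the mistake, and a stunted neuron can glow beautifully. This seems to happen, although nobody knows how commonly or why. So look at the well-known cells in your line. Are they shorter than in other lines? Then find your cell through an independent driver or electron microscopy of another genotype, going by its soma and tract. Draw the extent you find there. If you cannot find it, carry both partial and full versions into your model.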